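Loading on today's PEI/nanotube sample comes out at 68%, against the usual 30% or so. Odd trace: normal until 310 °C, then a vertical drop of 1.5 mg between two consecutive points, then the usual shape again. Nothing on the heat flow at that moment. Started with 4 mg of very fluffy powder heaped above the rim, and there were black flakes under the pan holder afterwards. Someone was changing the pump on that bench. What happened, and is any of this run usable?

Almost certainly some powder fell off the heaped pan, probably jolted by the pump work. An instantaneous drop with no heat flow signal points to mechanical loss, and the flakes support that. The 1.5 mg accounts for 37.5 percentage points of your 68%.

The trace below 310 °C is usable for moisture and early decomposition, but don't report a loading from this run. Subtracting the step gives 30.5%, which looks reassuring, but assumes the fallen powder had no PEI left to lose. For a better estimate, multiply every mass after the step by the mass just before it divided by the mass just after it. That will give somewhere between about 31 and 49%, depending on how much had already decomposed, and still assumes the spill was representative.

Tell the instrument's owner about the flakes and have them cleaned out using the nanotube procedure, without blowing them around. Debris on the holder can disturb later runs, so check an empty pan baseline afterwards.

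Then repeat once the bench is quiet, with 2 to 3 mg gently pressed well below the rim. If it won't pack down, use a deeper pan or press a small pellet and run a fragment. Should a smooth repeat still read high, look at how that batch was washed.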